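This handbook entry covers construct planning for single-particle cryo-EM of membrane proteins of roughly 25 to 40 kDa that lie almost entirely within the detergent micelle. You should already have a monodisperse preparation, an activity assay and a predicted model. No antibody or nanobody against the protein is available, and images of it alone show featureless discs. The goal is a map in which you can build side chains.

1. Before fusing BRIL, find a same-fold relative whose structure shows a nanobody bound mainly to one short loop. Transplanting that epitope can anchor a fiducial rigidly, whereas even well-designed BRIL junctions may bend and blur the target.
2. Confirm that your equivalent loop is similar in length, poorly conserved and tolerant of mutation, because you will lose it.
3. Superpose the structures and swap the entire segment, crossing over where the backbones agree. Preserve helical register and omit linkers, which add motion.
4. Copy nearby donor residues that support the loop or touch the nanobody, so that the epitope keeps its shape.
5. Give the nanobody TC-Nb4's Fab-contacting framework residues, sparing its antigen contacts, so that the universal Fab, NabFab, can bind and add mass.
6. Add NabFab and its elbow-stiffening nanobody, and verify that all four components coelute.
7. Compare expression and activity with wild type. Inspect the target's helices in pilot maps, because evidence for this approach comes from one carrier.

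Never interpret the graft as native. Fall back on BRIL if no donor exists, the epitope spans several loops or your loop matters for function.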